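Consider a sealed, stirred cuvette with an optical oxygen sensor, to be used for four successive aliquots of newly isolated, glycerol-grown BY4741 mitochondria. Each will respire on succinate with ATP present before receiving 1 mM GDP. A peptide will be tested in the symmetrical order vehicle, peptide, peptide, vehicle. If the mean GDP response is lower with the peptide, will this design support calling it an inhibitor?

It will not, as we can see by building up the expected data.

For each trace, define the response as S = (rate after GDP / rate before GDP) − 1. Nucleoside diphosphate kinase converts GDP and ATP into GTP and ADP, and phosphorylation of that ADP speeds respiration, however oxygen is measured.

In these mitochondria the first trace gives a response F that varies widely but is around 1, a doubling. By the second trace it has dropped to P, around 0.25, where it can stay for hours.

An inert peptide therefore gives the sequence F, P, P, P. The vehicle mean is (F + P)/2, or about 0.6, and the peptide mean is P. The peptide seems to remove more than half of the response.

A symmetrical order cancels linear drift, because positions one and four have the same midpoint as positions two and three. Here the change is a single step, and only one condition can precede it. With n controls including the first trace, their mean is P + (F − P)/n. More controls dilute the error without removing it, and starting with peptide moves it to the other group. The error term vanishes when F belongs to neither group, which gives the procedure.

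1. Record an untreated GDP trace first, in a clean, inhibitor-free cuvette, and report F separately. Log the time since isolation for this and every later trace.
2. Establish P by repeating vehicle traces about 20 minutes apart until two consecutive responses agree. Keep going if they are still falling.
3. Interleave peptide and vehicle traces. The symmetrical block is suitable now.
4. Finish on vehicle to verify that P has held.
5. Calculate fractional inhibition as 1 − (mean peptide S / mean plateau vehicle S).

Base the claim of inhibition on that plateau comparison.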